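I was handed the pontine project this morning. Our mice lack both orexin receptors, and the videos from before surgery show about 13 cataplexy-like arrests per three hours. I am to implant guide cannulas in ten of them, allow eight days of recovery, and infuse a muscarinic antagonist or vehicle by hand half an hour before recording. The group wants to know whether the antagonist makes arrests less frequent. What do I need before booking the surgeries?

I need a realistic vehicle count. Halving 13 feels cautious, but cannulation plus a recent infusion can remove about 95% of arrests. That leaves roughly 0.65 per session, with half or more of sessions empty. Ten mice could reveal a large increase from there, but hardly any suppression. Intraperitoneal saline controls would mislead me, since they stay near baseline. The evidence is thin, so I will record a few mice before surgery, after recovery and after vehicle. If counts collapse, I must raise them before testing the antagonist, perhaps by piloting remote infusion.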